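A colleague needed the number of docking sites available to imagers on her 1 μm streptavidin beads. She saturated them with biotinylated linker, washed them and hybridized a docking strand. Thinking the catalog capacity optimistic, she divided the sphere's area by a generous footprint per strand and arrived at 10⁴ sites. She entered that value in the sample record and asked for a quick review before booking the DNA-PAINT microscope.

The estimate looks cautious, but it is probably still ten to a hundred times too high. Packing describes what could fit. With this preparation, imagers may find only 10² to 10³ sites, about a thousandfold below nominal capacity. That expectation rests on one bead product, and the cause is untested, so she should measure her batch.

She should record entire beads with HILO and an astigmatic lens, starting at 500 pM imager for 30 minutes with 100 ms frames. At k_on = 10⁶ M⁻¹ s⁻¹, this gives 0.9 expected events per site. After isolating each cloud with DBSCAN, she should join nearby localizations in consecutive frames into single events. Simulating beads with known site numbers and her imager's kinetics then gives a curve that converts events to sites. Events divided by 0.9 provides a rough check.

The result should survive halving the movie and changing the concentration, while noncomplementary beads should stay nearly dark. The record should list the distribution as origami-equivalent accessible sites, because it assumes the origami on-rate.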